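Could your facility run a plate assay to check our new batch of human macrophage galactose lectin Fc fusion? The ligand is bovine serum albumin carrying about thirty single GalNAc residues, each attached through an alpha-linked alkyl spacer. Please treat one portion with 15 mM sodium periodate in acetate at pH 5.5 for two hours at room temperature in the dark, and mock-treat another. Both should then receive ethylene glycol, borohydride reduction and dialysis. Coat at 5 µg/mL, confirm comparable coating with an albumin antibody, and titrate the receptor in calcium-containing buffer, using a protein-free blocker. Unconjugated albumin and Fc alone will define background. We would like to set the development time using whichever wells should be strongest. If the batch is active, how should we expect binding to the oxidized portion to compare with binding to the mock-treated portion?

Macrophage galactose lectin holds GalNAc mainly through the hydroxyls on carbons 3 and 4, which coordinate a calcium ion in its binding site. Periodate cuts between adjacent carbons bearing free hydroxyls. In your conjugate, carbon 1 carries the spacer and carbon 2 the acetamido group, leaving carbons 3 and 4 as the pair available for attack. The reaction therefore opens the ring precisely where the lectin needs it intact.

Would enough sugar survive to matter? With thirty residues per albumin and a dimeric receptor, partial oxidation could leave appreciable binding. However, 15 mM periodate for two hours at room temperature is well beyond the mild treatment used to oxidize sialic acid selectively, and this cis diol reacts readily. Each sugar is also a single residue, so destroying it exposes no underlying sugar as a new ligand. Borohydride converts the resulting aldehydes into alcohols without rebuilding the ring.

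That reduction also removes the chance of aldehydes capturing the receptor covalently, while ethylene glycol and dialysis keep leftover oxidant away from it. Periodate can modify albumin itself, but your antibody check should reveal any large loss of coating. The protein-free blocker contributes no competing glycoproteins, and unconjugated albumin and Fc alone cover sticking through the carrier or tag. I see nothing here that calls for changing the protocol.

If the batch is active, expect strong, saturable binding to the mock-treated portion and binding at or near background to the oxidized portion. I am confident of a large difference, though a little residual signal at the highest receptor concentrations would not surprise me. We will run the plate as you describe and set development by the mock-treated wells with the most receptor, stopping all wells together while those are still within the reader's linear range.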